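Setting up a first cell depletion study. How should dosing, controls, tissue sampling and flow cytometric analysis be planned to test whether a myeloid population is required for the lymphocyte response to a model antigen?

Start with a pilot to establish the depth, duration and selectivity of depletion, using three mice per time point at one, three and seven days after dosing.

Assuming mice, I'd use a suitable diphtheria toxin receptor line, starting around 4 to 20 ng/g intraperitoneally according to the line, one day before immunization and then every two to three days. Repeated dosing kills CD11c-DTR mice, so these require bone marrow chimeras. For splenic macrophages, 200 µl of intravenous clodronate liposomes is simpler but less selective.

Immunize six to eight mice per group with 50 µg NP-OVA in alum intraperitoneally. Include depleted, undepleted and unimmunized groups, plus toxin-treated, receptor-negative littermates or PBS liposome controls. Mix treatments within cages.

Confirm depletion in satellite animals on immunization day. Collect spleen and draining nodes on day 7 or 8, and serum at baseline and, in a second cohort, day 14. Digest tissues with collagenase and DNase, since mashing recovers myeloid cells poorly.

Use one panel for CD11b, CD11c, MHC II, F4/80, Ly6C and Ly6G, and another for NP-binding germinal centre B cells and follicular helper T cells. Include viability dye and counting beads. Clodronate can shrink the whole splenic B cell pool, so absolute counts alone can make general loss look like failed priming. This varies between labs, so check total B cells in unimmunized mice with and without depletion. If they fall, compare responding B cells as a percentage of B cells in each spleen, and report the overall loss separately. Otherwise, report absolute counts.

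Watch for neutrophilia after depletion, and confirm any effect by add-back or a second depletion method before calling the population required.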